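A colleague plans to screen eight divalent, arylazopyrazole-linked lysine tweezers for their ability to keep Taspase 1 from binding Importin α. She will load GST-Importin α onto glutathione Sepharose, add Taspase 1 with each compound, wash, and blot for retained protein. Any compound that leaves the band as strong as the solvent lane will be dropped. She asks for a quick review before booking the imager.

The rule for dropping compounds could lose real inhibitors, because most such tweezers stick to glutathione Sepharose, making their pull-downs uninterpretable. Trust a lane only if washed, bait-free beads incubated with prey and that compound show neither yellow colour nor compound-dependent prey retention.

Screen by fluorescence anisotropy instead. Preincubate 50 nM Cy5-labelled Taspase 1 loop peptide with 20 µM compound, titrate in Importin α, and divide the apparent KD by the uninhibited KD. A peptide may be easier to block, so confirm the largest reproducible shifts on full-length protein without resin.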